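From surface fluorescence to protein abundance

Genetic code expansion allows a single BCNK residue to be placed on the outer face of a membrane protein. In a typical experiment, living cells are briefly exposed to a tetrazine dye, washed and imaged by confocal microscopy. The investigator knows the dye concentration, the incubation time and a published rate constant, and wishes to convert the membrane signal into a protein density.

Measure the labeled fraction against an independent, brightness-calibrated count, such as a cytoplasmic eGFP fusion. The expression 1 − exp(−k[dye]t) is unreliable here because cell-surface labeling surges for one or two minutes and then creeps upward. With about 1.5 µM dye for five minutes on ice, expect roughly 20% at an exposed site. Pushing concentration, duration or temperature brings diminishing returns, and higher concentrations risk damage. An apparent plateau does not establish completion.

Determine each fluorophore's brightness B, its count rate per particle, by fluorescence correlation spectroscopy in solution at the imaging settings. Unquench the dye beforehand with 500-fold excess BCNK for 30 minutes. Image 15-40 cells by photon counting, below detector saturation, and use a shared membrane mask. For each channel, N = mean counts / (pixel dwell time × B). After dividing N(eGFP) by 0.8 for dark molecules, take N(dye) / N(eGFP) as efficiency. Equatorial density is N(eGFP) / (πw₀z₀), using the lateral and axial focal radii.

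Evidence for the 20% figure is narrow and reports are mixed, so check each site, dye and cell type.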